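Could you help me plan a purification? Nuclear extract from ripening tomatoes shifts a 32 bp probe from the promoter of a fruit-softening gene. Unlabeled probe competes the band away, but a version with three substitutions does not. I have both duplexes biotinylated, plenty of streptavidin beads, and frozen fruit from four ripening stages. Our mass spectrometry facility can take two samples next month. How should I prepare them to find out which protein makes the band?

Above all, pass each half of your extract over both kinds of beads, in opposite orders. With just one pull-down per duplex, general DNA binders can swamp your protein, and enough of it may stick to mutant beads for you to dismiss it. An extra first pass strips sticky proteins from both samples and takes your factor out of the control.

1. Choose the ripening stage with the strongest shift and prefractionate the extract, since excess nonspecific binders can block capture.
2. Bring the active pool to gel-shift salt. Titrate poly(dI-dC) around 15 µg/mL, using less for purer material.
3. Make two portions of each bead type, all with equal DNA loading, and halve the pool.
4. Mix the experimental half with mutant beads and the control with wild-type beads for about an hour in the cold. Save both supernatants.
5. Assay them. The experimental half should still shift the probe, and the control should barely do so. If the control stays active, use more beads or repeat this pass for both halves.
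6. Incubate the experimental supernatant with fresh wild-type beads and the control supernatant with fresh mutant beads.
7. Wash these beads identically and elute in salt steps, going up to 1 M KCl if needed. Submit the active wild-type fraction and its matching control, which should be inactive.

Background will persist, so rank the enriched proteins by spectral counts and distinct peptides. Translate the leaders in vitro and test them singly and mixed, because subunits may bind only together. Look for the native shift and competition pattern, then confirm by antibody supershift of the tomato complex.

Support for this design comes from a single fly factor, so pilot it before your booking. Abandon it if mutant beads remove much of the activity or two incubations destroy it.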